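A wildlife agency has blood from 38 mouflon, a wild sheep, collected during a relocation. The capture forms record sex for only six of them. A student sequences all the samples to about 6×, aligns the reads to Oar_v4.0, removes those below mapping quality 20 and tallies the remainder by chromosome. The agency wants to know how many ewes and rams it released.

Question 1. What should the student calculate?

Answer. She should convert each tally to reads per base, then divide the X value by each of the 26 autosomal values. Their average is Rx, and their standard deviation over √26 is its SE.

Question 2. Suppose an animal has Rx = 0.73 and SE = 0.01. Why would the human rule mislead her?

Answer. Its interval, about 0.71 to 0.75, is neither above 0.80 nor below 0.60, so it goes unassigned. Yet this is an ordinary ewe. With this reference, females fall near 0.74 and males near 0.42, however deeply they are sequenced.

Question 3. How should she make defensible calls?

Answer. She should plot all the animals, confirm two clusters and locate them using k-means with k = 2. The upper, at nearly double the lower, is XX. Her cutoffs belong in the gap, starting with Rx − 1.96 × SE > 0.65 for ewes and Rx + 1.96 × SE < 0.50 for rams, with others unresolved. Because support for these exact values is limited, she should check the six recorded animals.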